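When does a label stop telling the truth? Injected cells tagged with radioactive metal release it as they die, and PET scans count the circulating metal as surviving cells. A metal-binding drug helps clear it, but must be given throughout imaging because leakage continues.

Natural killer cells, meanwhile, acquire the T cell marker CD3 from activated T cells they touch, and are then mistakenly excluded from killer cell counts. Both labels remain detectable after separating from what they were supposed to identify.

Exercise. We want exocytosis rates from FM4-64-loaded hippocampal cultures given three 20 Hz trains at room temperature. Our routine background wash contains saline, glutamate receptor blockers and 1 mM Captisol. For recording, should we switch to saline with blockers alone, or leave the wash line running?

Solution. Dye on fused membrane corresponds to the leaked metal or transferred CD3: it is counted in a category where it no longer belongs. Unfused vesicles would seem to persist, and the rate would read low. Like dying cells, each train exposes fresh label that no earlier wash could remove.

Leave the wash line running. Destaining reflects exocytosis only if FM4-64 escapes before membrane retrieval, and saline flow alone cannot assure this. Captisol, like Advasep-7, is a β-cyclodextrin that scavenges the dye, so keep it at 1 mM through the baseline and all three trains. The benefit varies between labs, so compare both solutions, and confirm that faster-dissociating FM2-10 with Captisol destains no faster than FM4-64 with Captisol.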